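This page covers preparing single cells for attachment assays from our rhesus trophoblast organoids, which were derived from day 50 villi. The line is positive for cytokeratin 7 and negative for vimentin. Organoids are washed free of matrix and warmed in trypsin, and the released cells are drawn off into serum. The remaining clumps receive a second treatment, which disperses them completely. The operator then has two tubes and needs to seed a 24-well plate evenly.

1. Pool both tubes, because they contain the same trophoblast line. Withholding early digests and continuing for hours helps with pieces of placenta, which can release their best cells late. These organoids have dispersed entirely, leaving no later harvest to wait for.
2. Spin the cells down and resuspend them in fresh medium promptly, since extra time in trypsin can impair attachment.
3. Strain the suspension and count viable cells, so that clumps do not distort the seeding density.
4. Dispense equal volumes, remixing between rows because the cells settle quickly.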